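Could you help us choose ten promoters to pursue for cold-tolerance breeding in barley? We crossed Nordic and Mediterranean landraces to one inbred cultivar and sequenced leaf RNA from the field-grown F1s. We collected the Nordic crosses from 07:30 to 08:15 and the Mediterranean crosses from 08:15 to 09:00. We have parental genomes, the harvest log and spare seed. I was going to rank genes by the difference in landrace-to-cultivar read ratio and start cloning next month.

Hold off on cloning, because your ranking may select promoters that respond to the morning's progress. When two alleles react differently to warmth, light or the clock, their ratio drifts. A harvest as short as yours can shift more genes than ancestry does, possibly hundreds, though the size in barley needs checking.

1. Plot origin against order from your log. Your groups do not overlap, so mark the present ranking as confounded. A time covariate would rely on extrapolation, and finding no trend within either group would not clear it.

2. Sow the spare seed with Nordic and Mediterranean crosses side by side in randomised blocks. Have every team alternate origins, noting order, time, team and position. This step matters most, and harvesting faster is no substitute.

3. Call SNPs from the parents and phase them against the cultivar. Discard reads that fail remapping after an allele swap. In each sample, require both alleles, at least ten reads and an absolute log2 ratio below two per SNP. This will lose some strongly imbalanced candidates. Count assignable reads once per gene.

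4. Confirm that log ratios are roughly symmetric about zero, vary more than counting noise predicts, and match best in siblings with shared haplotypes. Passing says nothing about confounding.

5. Verify that the origins now overlap in order, then fit log2(landrace/cultivar) = origin + block + team + cubic in order within team, using precision weights. Include relevant design covariates, and reduce the curve if samples are scarce.

6. Tally the genes associated with order and with origin, and compare each origin effect with its unadjusted value. Choose your ten from the well-supported adjusted effects.

That shortlist will reflect cis-regulatory divergence in leaves under your field conditions. You will still need to show that the promoter causes each difference and that it affects cold tolerance.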